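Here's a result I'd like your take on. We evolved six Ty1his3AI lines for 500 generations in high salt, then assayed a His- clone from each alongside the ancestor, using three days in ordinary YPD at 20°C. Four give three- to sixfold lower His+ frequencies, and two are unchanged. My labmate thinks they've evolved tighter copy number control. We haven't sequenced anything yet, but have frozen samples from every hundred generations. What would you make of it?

Tighter copy number control is possible, but I'd bet first on other host changes. Salt adaptation can alter stress signaling, growth and ploidy, which can all affect this assay. Growth matters with a fixed three-day harvest because His+ frequency can fall severalfold as cultures enter stationary phase, so lines that get there sooner could merely look less active. Next I'd consider an altered reporter, and then extra Ty1 copies making more of the restriction factor p22. One clone also may not represent its line.

I'd work through it in this order.

1. Retest three or more His- clones per line, with about ten small-inoculum cultures each. Match generations rather than days, plating each strain directly at the same mid-exponential density, such as 10⁷ cells/mL. Estimate apparent rates, since threefold can reflect growth or jackpots, and confirm any difference at a second density. Check ploidy by flow cytometry.
2. Introduce a fresh Ty1 reporter with its native promoter and a different marker into the clones and ancestor. Normal mobility points to the resident reporter, while low mobility means something acts in trans.
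3. Measure Ty1 copy number by qPCR, along with total and reporter RNA, and blot for Gag and p22. More copies and more p22 relative to Gag, with plentiful full-length RNA, would support your labmate. Less RNA suggests reduced expression.
4. Sequence the confirmed clones and ancestor, and backcross if they are haploid. A 2:2 pattern, scored with a reporter in every spore, suggests one locus.

Then use the frozen samples to see whether the decline coincides with Ty1 accumulation or a mutation's spread. Attributing it to salt would also require lines evolved without salt.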